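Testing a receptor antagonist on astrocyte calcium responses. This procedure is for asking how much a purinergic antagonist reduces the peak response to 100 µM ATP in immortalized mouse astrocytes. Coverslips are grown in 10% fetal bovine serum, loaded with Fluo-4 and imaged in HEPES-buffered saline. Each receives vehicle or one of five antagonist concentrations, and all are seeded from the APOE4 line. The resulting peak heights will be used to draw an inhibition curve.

Saline is misleading when ATP peaks are compared between the APOE3 and APOE4 lines, because a few minutes without serum lifts APOE3 peaks to the APOE4 level. Every coverslip here is APOE4, and that line's peaks are unchanged by serum removal, so the standard bath is suitable.

1. Wash the loaded cells three times in saline to remove extracellular dye.
2. Leave them for 20-30 minutes so that the dye can de-esterify.
3. Add antagonist or vehicle for a fixed time, keeping the solvent concentration equal so that only the drug dose varies.
4. Record a baseline, which provides each cell's resting fluorescence.
5. Apply 100 µM ATP in saline containing the same antagonist concentration, so that stimulation does not dilute the drug.
6. Divide the peak rise by resting fluorescence to allow for uneven loading, and average the cells on each coverslip.
7. Express each average as a percentage of that day's vehicle response to allow for daily variation, and fit the inhibition curve to these saline recordings.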